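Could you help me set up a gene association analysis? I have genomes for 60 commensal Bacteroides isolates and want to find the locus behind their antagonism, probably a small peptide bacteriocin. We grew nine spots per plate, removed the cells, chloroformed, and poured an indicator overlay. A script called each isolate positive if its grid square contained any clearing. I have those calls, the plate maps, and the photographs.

Start by verifying the calls, since the association can be no better than they are. Molten overlay seems able to carry poorly diffusing peptides into other squares as trails or disconnected blotches. Your script would then label nonproducers positive, making the correct locus appear absent from active strains.

1. Review the uncropped photographs. Annotate clearing on footprints, continuous trails, and free patches separately, without discarding odd shapes.
2. Trace trails backward. Set isolates crossed by stray clearing to missing, and give no square credit merely for containing a patch.
3. Reassay candidates on individual plates, including all nine from any ambiguous plate, beside producer-free controls. This is the essential repair. Dropping only adjacent squares is inadequate because the travel distance is unknown.
4. Mark footprints and vary the recorded pour direction between repeats. Carriage by the overlay is not firmly established, and trails following your pour would support it.
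5. Use recurring solo inhibition as a binary trait, ignoring area, and test gene presence against it while accounting for relatedness.
6. Confirm the leading locus by deletion and complementation.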